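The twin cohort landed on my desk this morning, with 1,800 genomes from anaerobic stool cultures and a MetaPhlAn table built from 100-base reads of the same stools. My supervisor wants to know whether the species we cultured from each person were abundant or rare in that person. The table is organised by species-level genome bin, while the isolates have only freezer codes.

I can get provisional bins from FastANI against the matching release's centroids, taking best hits above 94% identity and 30% aligned fraction. But would MetaPhlAn use those same names? It works from markers, so it could file a whole bin elsewhere. I would then claim that we had cultured something vanishingly rare when it was plentiful in another row.

High identity won't rule that out, so every bin needs checking. I'll draw five isolates at random from each, a reasonable but untested number, and add everything that missed the cutoffs. Each genome gets its own simulated 100-base reads at tenfold coverage, profiled with the cohort's version, database and settings.

If the labels match, I'll keep them. If all tested members land on one other label, their whole bin follows. If they scatter, I'll profile the rest and assign them individually. Genomes that missed the cutoffs take whatever bin MetaPhlAn gives them, or are excluded if it gives none. I'll log both labels, join with suffixes intact, and enter unknown wherever an isolate's own reads go undetected.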